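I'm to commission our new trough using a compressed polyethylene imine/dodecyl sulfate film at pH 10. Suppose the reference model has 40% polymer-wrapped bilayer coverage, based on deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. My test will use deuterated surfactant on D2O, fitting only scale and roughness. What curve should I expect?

I'd be freezing a value obtained from other samples, so any error in it must surface in the few parameters left adjustable. Molecular energy fits do this: wrong fixed atomic energies distort the interactions, probably explaining their unphysical predictions. For me, surplus patches would become a strange scale or roughness, and I might blame a sound trough.

I should be ready for a monolayer-only curve. In these films, 40% coverage in those two contrasts can be undetectable in mine, though the cause is unproven. I'll simulate from zero to beyond 40%, starting without the bilayer and the polymer below it, but retaining the monolayer's bound polymer. Before judging the trough, I'll keep the monolayer shared and fit my contrast's underlying surfactant and polymer separately, allowing zero.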